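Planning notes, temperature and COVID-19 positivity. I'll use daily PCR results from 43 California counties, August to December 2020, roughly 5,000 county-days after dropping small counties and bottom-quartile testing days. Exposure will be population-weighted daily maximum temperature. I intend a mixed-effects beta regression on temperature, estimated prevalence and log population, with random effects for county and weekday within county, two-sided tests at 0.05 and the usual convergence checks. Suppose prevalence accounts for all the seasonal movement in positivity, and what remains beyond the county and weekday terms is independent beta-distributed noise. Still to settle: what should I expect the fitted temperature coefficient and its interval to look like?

Your temperature coefficient responds only to variation in positivity that lines up with temperature after prevalence, population and the random effects are accounted for. Cooling through autumn may well produce a strong raw correlation, but under your supposition prevalence absorbs it, leaving temperature nothing to explain.

You might wonder whether 5,000 county-days could produce significance anyway. More observations narrow the interval, but they also bring the estimate closer to its true value, here zero. A large sample makes a small bias detectable, but does not create one. Inflated false positives would need something such as serially correlated residuals or a leftover seasonal trend, and your independent beta noise excludes both.

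The other route is that estimated prevalence might imperfectly capture the season, letting temperature stand in for the remainder. With this much data, a modest remainder could matter. You have supposed there is none, however, so provided prevalence enters in the right functional form, this does not change the prediction. In the real data, residuals plotted by date would test that assumption.

Expect a coefficient close to zero, of either sign, with an odds ratio near 1 and a narrow 95% interval that includes zero about 95% of the time. As a rough illustration, residual scatter of 0.5 on the logit scale and 6 °C of temperature variation after adjustment give a standard error near 0.001 per degree, or an interval of about ±0.2% in the odds per degree. A significant result would arise by chance about one time in twenty.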